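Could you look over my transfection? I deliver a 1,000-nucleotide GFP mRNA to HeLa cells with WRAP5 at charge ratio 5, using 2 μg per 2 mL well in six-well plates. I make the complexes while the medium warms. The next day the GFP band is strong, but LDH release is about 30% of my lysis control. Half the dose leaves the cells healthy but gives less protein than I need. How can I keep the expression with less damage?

Mix your particles about a month ahead and keep them, already assembled, at 4 °C. Last-minute mixing seems safest for potency, but the same composition can become much gentler with age and still express well. Free peptide probably damages the membranes and may gradually join the particles or stick to the tube, though this is untested.

For each well, pipette 2 μg of mRNA into 6 nmol of WRAP5, with both in equal volumes of 5% glucose. Wait 30 minutes, sonicate for five and refrigerate. Save unmixed peptide and frozen mRNA for a fresh control. Before use, look for diameters of 50–90 nm and polydispersity around 0.4 or below by dynamic light scattering.

Apply aged and fresh particles on one plate for four hours without serum, then add serum to 10%. At 24 hours, compare GFP on one blot and calculate LDH toxicity as 100 × (treated − untreated) ÷ (fully lysed − untreated). Evidence for the size of the benefit is limited, so switch only if your aged batch leaks less, ideally well under 20%, and gives enough GFP.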